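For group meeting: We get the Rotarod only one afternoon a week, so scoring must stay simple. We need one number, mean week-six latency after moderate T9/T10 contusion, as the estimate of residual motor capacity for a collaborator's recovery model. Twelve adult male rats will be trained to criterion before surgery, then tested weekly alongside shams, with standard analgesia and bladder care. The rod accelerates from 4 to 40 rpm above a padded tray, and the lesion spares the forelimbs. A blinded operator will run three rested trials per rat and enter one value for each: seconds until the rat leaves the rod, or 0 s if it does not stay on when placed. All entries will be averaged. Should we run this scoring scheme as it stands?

The mean estimates motor capacity only if each trial ends when the rat can no longer keep walking. Pretraining deals with initial learning, rest limits fatigue, and blinding limits operator bias. Analgesia and bladder care address postoperative discomfort, with acute drug effects long gone by week six.

The spared forelimbs allow a rat to hang on after it stops stepping, which could inflate latency. An adult male's weight makes prolonged clinging difficult, however, and one extra rotation at 20 rpm adds only three seconds.

The padded tray prevents injury, but it also makes leaving the rod an easy way to end an effortful task. Weekly testing gives rats repeated chances to learn this, and meeting criterion before surgery does not guarantee cooperation six weeks later. Under the proposed rule, a deliberate jump counts as a fall, and a rat that refuses placement receives the same zero as one that cannot balance.

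The resulting error could be large. For illustration, if rats can manage 100 s but a quarter of trials are refusals, the mean becomes 75 s. Averaging more trials does not remove that bias. Shams cannot correct it either, because injury may change willingness, and the model needs an absolute value. Dropping all zeros would create the opposite bias by excluding the most impaired animals. The distinction must therefore be recorded at the rod, since it cannot be recovered from the times afterwards.

The scheme should be run with one change: add a letter to each entry for fall, inability to stay on, or deliberate exit or refusal, using criteria fixed beforehand. Keep falls and true inability zeros, and treat voluntary exits as missing measurements of capacity. Average valid trials within each rat and then across rats, reporting how many trials and animals gave no valid value.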